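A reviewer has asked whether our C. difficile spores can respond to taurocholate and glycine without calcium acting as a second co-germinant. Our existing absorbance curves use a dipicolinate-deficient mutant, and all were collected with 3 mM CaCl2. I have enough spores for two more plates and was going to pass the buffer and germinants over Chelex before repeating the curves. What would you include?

Calcium appears to affect these curves twice, as a co-germinant at millimolar levels and as a probable cofactor at low-micromolar levels. Chelex could remove both contributions, although that is untested, so skip the resin.

On plate one, compare ordinary reagents with and without added CaCl2. Germination in the unsupplemented wells answers your reviewer. Use spare wells to find the smallest EGTA dose within 0–50 µM that largely stops germination.

On plate two, run that dose, matched CaCl2, both, and neither. Rescue without stimulation by calcium alone points to a separate trace need.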